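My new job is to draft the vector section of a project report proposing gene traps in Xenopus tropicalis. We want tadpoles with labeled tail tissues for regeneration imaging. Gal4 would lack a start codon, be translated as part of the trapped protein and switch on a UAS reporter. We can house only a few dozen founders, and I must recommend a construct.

Most people would pick gentle Gal4-FF to avoid toxicity. Yet in a zebrafish Tol2 fusion trap with 14xUAS, it delivers far fewer lines than Gal4-VP16, whose bright lines can look healthy as larvae. I can safely write, "FF probably underactivates that reporter, and we should anticipate a similar shortfall in frogs." Writing "FF fails in frogs" or "VP16 is harmless" would overreach. I will recommend Gal4-VP16. Before we raise any FF founders, we will inject both versions with and without transposase and require dark controls and comparable brightness at matched settings.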